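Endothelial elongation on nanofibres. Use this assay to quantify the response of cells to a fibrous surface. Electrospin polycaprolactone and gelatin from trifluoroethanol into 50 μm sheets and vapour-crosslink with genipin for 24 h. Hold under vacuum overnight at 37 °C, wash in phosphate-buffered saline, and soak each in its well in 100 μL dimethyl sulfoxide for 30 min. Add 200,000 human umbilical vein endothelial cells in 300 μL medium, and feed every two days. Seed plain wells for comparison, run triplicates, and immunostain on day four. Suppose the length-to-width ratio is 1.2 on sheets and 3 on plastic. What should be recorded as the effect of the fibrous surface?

Let's follow what ends up in the well with the cells. Trifluoroethanol and free genipin could both harm them, but the sheet is only 50 μm thick. Overnight vacuum should remove nearly all the solvent, and washing should remove much of the unreacted genipin, which is comparatively mild anyway. We wouldn't expect those traces to round up a whole culture.

Then we add 100 μL of dimethyl sulfoxide, after the wash, and no step takes it out. It hardly evaporates, so adding 300 μL of medium gives us 100 in 400, or about 25% by volume. Endothelial cells generally tolerate a few tenths of a percent and suffer at a few percent. Ours sit in 25% at 37 °C until the first feed two days later, so most will die without spreading. The plain wells, as described, get none. Even if we aspirated the soak, a retained 5 to 10 μL would leave roughly 2 to 3%.

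Now we follow the cells to the image. Feeding and staining wash away the loose ones, leaving rounded, dead or damaged cells caught among the fibres. Those can readily give us 1.2, against 3 for healthy cells on plastic.

So we should record no fibre effect from this run: the comparison is confounded by solvent toxicity, which is the likeliest cause of the rounding. We should repeat it with the soak omitted, or followed by several thorough washes and equilibration in medium, treat the plastic wells identically, and confirm viability before measuring elongation.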